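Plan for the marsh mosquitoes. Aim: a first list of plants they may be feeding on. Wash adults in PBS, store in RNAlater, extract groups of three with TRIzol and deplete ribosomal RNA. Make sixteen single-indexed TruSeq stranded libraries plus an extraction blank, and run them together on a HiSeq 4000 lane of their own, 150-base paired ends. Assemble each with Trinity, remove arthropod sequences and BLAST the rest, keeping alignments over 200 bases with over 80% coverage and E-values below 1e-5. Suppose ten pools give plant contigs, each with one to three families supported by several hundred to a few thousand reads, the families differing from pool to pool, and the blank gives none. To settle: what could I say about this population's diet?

First consider whether the plant reads belong to these pools. Single indexes on a HiSeq 4000 allow index hopping, typically of the order of 0.1–2% of reads. To put hundreds or thousands of plant reads into a pool, though, hopping would need a much richer source library, and would spread the same families across the lane. There are no outside libraries, no pool is that rich, and the families differ between pools. Hopping therefore cannot explain the pattern. The clean blank and differing families also argue against shared reagent contamination.

The contigs are well enough supported for family-level identification. Washing reduces surface material, although sequence alone cannot separate feeding from other plant contact, and that is acceptable for a first list. The six negative pools may simply lack recent meals.

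Conclusion: ten of sixteen pools carried plant RNA, and the families found are reasonable candidate food plants for this population, consistent with use of several plant types. Report each family with its number of positive pools, without treating read counts as dietary shares.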